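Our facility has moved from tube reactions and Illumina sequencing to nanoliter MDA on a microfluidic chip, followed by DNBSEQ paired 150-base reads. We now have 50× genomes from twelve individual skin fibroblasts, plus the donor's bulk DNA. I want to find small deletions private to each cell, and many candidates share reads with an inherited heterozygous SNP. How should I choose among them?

Your reads can still be mismapped or mis-clipped into resembling reference, so insisting on flawless phasing could lose three in ten real deletions. Accept one such read on the deleted haplotype, with at least two supporters there and none on its partner.

Then, per cell, divide candidates with c supporters by positions with c phaseable reads, and fit k1 + k2·exp(−k3(c−2)), all nonnegative. Use the lowest support cutoff at which the decaying error term makes up under 10% of the summed retained rate.

Since your amplification changed, compare germline deletion recovery allowing zero versus one exception.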